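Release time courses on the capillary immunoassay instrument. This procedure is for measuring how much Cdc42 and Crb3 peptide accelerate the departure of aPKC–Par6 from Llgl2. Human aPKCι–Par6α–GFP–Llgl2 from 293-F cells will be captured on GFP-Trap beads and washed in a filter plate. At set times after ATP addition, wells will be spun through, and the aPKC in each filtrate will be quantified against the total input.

1. Preload the beads with 10 µM ADP in 10 mM MgCl2 at 16 °C. Without this, ATP alone sends about 80% of aPKC–Par6 into solution within minutes, obscuring regulation on any detector.
2. Add 100 µM ATP with or without regulators, because efficient release now takes both.
3. Record the result as dissociation, because filtrate protein doesn't measure nucleotide exchange.
4. Inspect the controls at 15 minutes to confirm that loading worked. Accept the plate if ATP-only filtrates contain little aPKC and those with regulators contain nearly all of it.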